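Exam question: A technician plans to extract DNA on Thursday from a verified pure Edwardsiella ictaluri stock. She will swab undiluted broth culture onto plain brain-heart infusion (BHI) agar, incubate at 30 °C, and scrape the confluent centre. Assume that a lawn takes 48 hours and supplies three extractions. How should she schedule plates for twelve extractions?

Model answer: Mixed growth in the starting material would normally call for a purification streak, but this stock is already verified. The other feature to consider is the move from liquid to a surface, where some cells may land far from any neighbours. Where growth depends on collective removal of an inhibitor, such cells can fail. E. ictaluri can accordingly form patches instead of colonies on plain BHI, probably because of peroxide. That is why counting plates, including references for selective agar, receive bovine liver catalase at 100 U/mL.

That failure matters only when the result depends on isolated cells. Stragglers at the edge of her swab marks may well be lost, but she counts nothing and harvests only the crowded centre. Twelve extractions at three per lawn require four plates. She should inoculate four plain BHI plates on Tuesday and harvest on Thursday.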